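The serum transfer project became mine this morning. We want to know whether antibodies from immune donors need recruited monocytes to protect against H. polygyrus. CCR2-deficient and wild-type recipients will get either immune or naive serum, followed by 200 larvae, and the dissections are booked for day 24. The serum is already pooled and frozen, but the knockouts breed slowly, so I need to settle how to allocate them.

Most people would fill four equal groups and test the genotype-by-serum interaction. But my knockouts given naive serum could die with intestinal bleeding as larvae exit the wall on days 7–9, taking that test with them. I cannot assume immune serum will spare the others either.

Evidence for these deaths is sparse, so I will first challenge a few knockouts on each serum. With humane endpoints agreed, I will follow weight, pallor, posture and faecal blood over days 6–10 and necropsy any casualties. Losses would mean adding matched day 5–6 samples, which tell me about establishment and recruitment only.

My primary result will be the burden difference between the two immune-serum groups, with a confidence interval. Wild types given naive serum will verify infection and can serve, clearly labelled, as the denominator in protection = 1 − (immune-serum mean / control mean).

Survival goes beside the counts, with a vanished group marked unavailable and sparse survivors flagged as possibly biased. I will attempt the interaction only if all groups stay largely whole.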